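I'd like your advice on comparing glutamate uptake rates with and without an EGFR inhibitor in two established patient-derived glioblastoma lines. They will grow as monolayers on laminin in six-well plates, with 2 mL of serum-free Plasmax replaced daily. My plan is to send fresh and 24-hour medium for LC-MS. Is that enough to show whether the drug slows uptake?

Plasmax supplies only about 100 µM glutamate, which monolayers like yours clear in roughly 3 hours. Both arms could therefore look identical by morning, probably after some 21 hours with almost none. Because results vary by lab, first sample at 0, 1, 3 and 24 hours beside cell-free laminin wells. If only the cultures empty quickly, collect several points within 3 hours, a practical choice not yet benchmarked against endpoints. Judge the drug by the initial linear loss rate, minus cell-free loss, multiplied by volume and divided by protein.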